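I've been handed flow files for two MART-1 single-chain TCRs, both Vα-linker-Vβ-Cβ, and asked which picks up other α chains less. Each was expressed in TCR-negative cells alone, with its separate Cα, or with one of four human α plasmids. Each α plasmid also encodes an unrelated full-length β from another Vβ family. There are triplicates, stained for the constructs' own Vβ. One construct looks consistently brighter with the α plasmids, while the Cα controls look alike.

Can I take that brightness at face value? I couldn't if α had been the only other chain present, because an α with nowhere else to go rescues almost any three-domain construct. But these plasmids deliver β too. Each α already had its natural kind of partner, and that β will neither rebuild the parental receptor nor pick up my antibody. The signal is pairing that survived competition, so the straightforward comparison will do.

I'll gate live single cells and take Vβ fluorescence for each sample. Then I'll subtract the construct-alone background and divide each α-plasmid value by the background-subtracted Cα value. I'll keep the four α chains separate, because some compete more strongly than others.

There is no validated threshold for this ratio, so I'll set the difference beside the spread of the triplicates. If it holds, I'll report that the dimmer construct mispairs less in this assay. That says nothing about clinical safety, but it answers the question, and I don't need any new transfections.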